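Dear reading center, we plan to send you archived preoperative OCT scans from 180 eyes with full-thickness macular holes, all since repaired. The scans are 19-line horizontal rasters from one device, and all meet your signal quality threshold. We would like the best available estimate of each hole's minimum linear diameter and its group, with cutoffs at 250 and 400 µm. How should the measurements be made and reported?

Poor image quality is the common worry with an archive, but these scans already meet our threshold.

The greater limitation is that the slicing direction was settled without regard to the shape being sliced. Parallel cuts through an oblique oval all miss its full length, so even the best of them gives a floor for its size.

Macular holes are often oval and can point any way. Taken at face value, your scans would overfill the small group and leave the large group short, and the repaired holes cannot be imaged again.

The true minimum linear diameter is the narrowest gap within the widest meridian, which is off-horizontal in about three readings out of four. We will select the slice where the hole is widest and measure its narrowest gap in the 1:1 µm display, parallel to the pigment epithelium and clear of any operculum. We will treat that as an approximate lower bound.

For your raster, adding 45 to 50 µm gives a rough radial equivalent. Holes reading about 210 to 250 µm are thus more likely medium, and those reading about 360 to 400 µm are more likely large. The offset rests on limited evidence, and individual eyes scatter around it with a standard deviation near 60 µm. We will therefore list the raw value, scan mode and probable group together for every eye.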